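Dear student,

Heating nematodes is meant to induce stress granules, clumps of RNA and protein, for study in the gonad. But raise the animals at 24°C instead of 20°C and the large granules in its core seldom appear, perhaps owing to acclimation.

Exposing probiotic bacteria to serum is meant to show that blood would kill them. Yet a strain that dies after rich feeding can, inexplicably, thrive after a lean diet. Both tests inherit something from the preceding hours or days. Now to your plan.

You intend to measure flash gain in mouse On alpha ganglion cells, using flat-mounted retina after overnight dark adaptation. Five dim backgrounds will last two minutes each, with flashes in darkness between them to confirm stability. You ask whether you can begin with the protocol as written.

Your checks also inherit something, since each follows a different exposure. In primate On parasol cells, dark gain is nonlinear and slightly submaximal, and appears to rise after light even with negligible bleaching. For your cells this is only a suspicion, but it could make you discard good recordings or overlook failing ones.

Test it before trusting repeated darkness. Collect your dark responses before any background, then track drift on a repeated dim one. Start near the primate working value, 0.05 isomerizations per rod per second, and verify that responses there are linear and repeatable. In pilot cells, add a final dark block. If dark gain shifts while the reference holds, drop the dark checks.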